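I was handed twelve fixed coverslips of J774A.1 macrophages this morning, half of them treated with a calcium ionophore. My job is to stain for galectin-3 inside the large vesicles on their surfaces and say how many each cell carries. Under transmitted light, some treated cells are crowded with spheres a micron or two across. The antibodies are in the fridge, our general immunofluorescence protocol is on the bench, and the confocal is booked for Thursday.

A rushed count could say these cells barely secrete, when I had simply washed their vesicles away. Our usual 0.1% Triton is far too harsh, given that 0.004% with 0.01% SDS can already detach them. The cells would stay put, so nothing would look wrong.

First I'll record transmitted-light counts per cell. Then I need 0.0015% SDS and 0.0006% Triton, which means 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton. The coverslips get 8 minutes at room temperature and a single slow wash, with the pipette aimed away from the cells. I'll make fresh blocking, antibody and wash solutions without detergent.

I should try one coverslip before committing the rest, because this recipe hasn't been established across markers. I want signal inside the vesicles that beats both isotype and no-detergent controls.

Even so, about half may disappear. I'll recount by transmitted light, divide by my starting counts, and give that retention for each group alongside the stained numbers, clearly labeled as underestimates.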